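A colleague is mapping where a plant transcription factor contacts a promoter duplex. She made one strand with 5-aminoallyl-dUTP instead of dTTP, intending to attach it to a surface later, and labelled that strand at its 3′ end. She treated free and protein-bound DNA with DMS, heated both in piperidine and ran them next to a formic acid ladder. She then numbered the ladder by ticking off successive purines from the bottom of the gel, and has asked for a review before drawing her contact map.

The numbering should be redone, because it assumes that aminoallyl-dU (X) leaves a blank as thymine does. X gives a band after either formic acid or DMS followed by piperidine. Her ladder should therefore be read as A+G+X and her footprint lanes as G+X.

With a 3′ label, reading upward moves toward the 5′ end. Every X that she ticked off as a purine displaced the subsequent assignments one more purine in that direction. A real contact could thus be placed outside the binding site.

I recommend the following revision.

1. Write out the labelled strand from its 3′ end, marking each A, G and X. Any thymines supplied by a primer remain ordinary T.
2. Confirm that the ladder came from this same modified strand. Include untreated and piperidine-only lanes, and check that DMS left most molecules uncut.
3. Start from a cluster with unique spacing. The lowest visible band may not be the first product, since small pieces are easily lost.
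4. Label bands that are strong only in the ladder as A. Use the sequence to divide those shared with the free-DNA DMS lane into G and X.
5. Verify that the readable ladder accounts for all three residue types, leaving spaces at C and ordinary T.
6. Subtract background, normalise to each lane's total and calculate 1 − (bound/free) for each guanine. Keep X off the guanine contact map, since it says nothing about guanine N7 accessibility.

An X band in the piperidine-only lane would show that cleavage there needs neither DMS nor acid. An empty control lane, however, would not justify her original count.

X cleavage has only been described qualitatively, in an aptamer, so she should check it in her duplex. A thymine-containing copy should lack the X bands, although its other fragments may migrate slightly differently.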